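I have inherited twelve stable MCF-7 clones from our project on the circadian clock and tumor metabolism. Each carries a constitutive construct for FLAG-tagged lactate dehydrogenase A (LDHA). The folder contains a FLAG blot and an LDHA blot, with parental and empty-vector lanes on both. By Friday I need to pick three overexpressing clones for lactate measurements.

Can I rank these by total protein? That would be unsafe with a self-repressor such as CRY1, which turns down its own gene and its stabilizing partners, so that a working clone can contain less protein than the parent. But this construct encodes LDHA, a glycolytic enzyme with no comparable repressor loop. Successful expression should add to the existing pool.

I'll confirm the full-length FLAG band, normalize total LDHA to loading, and take three independent clones that are reproducibly above both controls into the lactate assay.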